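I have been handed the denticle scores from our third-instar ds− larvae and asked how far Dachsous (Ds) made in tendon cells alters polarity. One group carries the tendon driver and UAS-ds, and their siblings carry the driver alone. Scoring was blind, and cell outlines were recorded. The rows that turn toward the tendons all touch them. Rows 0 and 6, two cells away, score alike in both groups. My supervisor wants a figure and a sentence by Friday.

Before I plot anything, is there a reason to distrust the simple comparison? It goes wrong when distant rows differ from the mutant baseline and that difference is read as a travelling signal. Such shifts can appear even in larvae without Fat, where Ds has nothing to bind. To claim a distant response, I would need the same transgene in ft− larvae, with their own driver-only baseline, and I could count only the shift exceeding theirs.

But rows 0 and 6 have not moved. There is no distant change here to inflate the range, so I can take the farthest altered row as usual, without new crosses.

I will calculate (anterior − posterior)/(all denticles, including sideways ones) for each row in each larva. Then I will plot the difference between groups, with confidence intervals across larvae. Row 3 gets no distance because it sits between two sources.

My sentence will be, "Tendon Ds repolarises immediate ds− neighbours, with no detectable propagation." The intervals for rows 0 and 6 will show how weak an effect we could have missed.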